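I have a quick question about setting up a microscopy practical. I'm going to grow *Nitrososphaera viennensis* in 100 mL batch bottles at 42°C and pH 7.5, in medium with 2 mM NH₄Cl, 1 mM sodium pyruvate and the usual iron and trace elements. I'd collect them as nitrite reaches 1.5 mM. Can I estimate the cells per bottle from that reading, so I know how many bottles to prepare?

Yes. Multiply nitrite by about 3.4 × 10⁷ cells/mL per mM. At 1.5 mM, that gives roughly 5 × 10⁷ cells/mL, or 5 × 10⁹ cells per bottle.

The conversion overestimates in fed-batch cultures given 10 mM ammonium with only 2 mM pyruvate, where cell numbers stall from about 6 mM nitrite. Your bottles are routine batches with 2 mM ammonium and 1 mM pyruvate, and in those nitrite follows cell number well. Divide the number of cells your class needs by 5 × 10⁹, round up, and prepare that many bottles.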